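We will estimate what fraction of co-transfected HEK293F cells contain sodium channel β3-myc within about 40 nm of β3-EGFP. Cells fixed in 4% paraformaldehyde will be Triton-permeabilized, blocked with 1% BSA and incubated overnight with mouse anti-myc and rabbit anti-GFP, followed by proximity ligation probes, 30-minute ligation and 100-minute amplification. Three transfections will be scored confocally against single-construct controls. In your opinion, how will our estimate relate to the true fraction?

Let's start with what makes a dot. Two antibody-bound probes must sit close enough to template a DNA circle, which is then amplified. That reports proximity within a few tens of nanometres, which is essentially what we are asking about.

Could we get dots with no such pairs present? Antibodies or probes can stick to fixed cells, and anti-myc can recognize endogenous c-Myc. However, both probes must land together, and our single-construct controls, given both antibodies, reproduce the most dangerous case: one abundant real target beside a stray antibody. To distort the fraction, background would have to approach the counts in co-expressing cells. We would roughly expect a few dots per control cell against tens or more in real positives, so a threshold set from the controls should separate them.

What about chance encounters between overexpressed membrane proteins? A 40 nm radius covers about 0.005 square micrometres, so at an illustrative 100 molecules per square micrometre, each has about half a neighbour in range even without binding. Those pairs really are within 40 nm, though, so they belong in our true fraction. They would only mislead us if we claimed specific oligomerization.

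Could we miss positive cells? Only a minority of pairs yield a dot, but a co-expressing cell should offer thousands of opportunities, and we need only enough to clear the threshold. Losses should therefore be confined mainly to weak expressers, provided we image through the whole cell.

We should expect our estimate to track the true fraction well, probably falling slightly below it, with most co-expressing cells positive. We should count against cells expressing both tags, since using all cells or EGFP alone would mix in transfection efficiency. With that denominator and the control-based threshold, the plan answers our question.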